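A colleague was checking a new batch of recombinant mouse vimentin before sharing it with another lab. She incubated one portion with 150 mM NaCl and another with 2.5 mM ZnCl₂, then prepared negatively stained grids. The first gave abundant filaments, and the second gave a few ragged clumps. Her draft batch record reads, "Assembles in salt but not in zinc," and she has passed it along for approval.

Repeat the zinc reaction directly on a glass slide and image it unwashed. Mix 5 µL of 10 µM vimentin with 5 µL of 5 mM ZnCl₂, add a coverslip, and keep it from drying for 15 minutes. Then survey wide fields by differential interference contrast. Zinc can produce long, thick bundles that grids miss, possibly because they attach poorly or wash away. This is best documented for hamster vimentin, so see what the mouse protein does before signing the record. The NaCl entry can stand, because electron microscopy suits single filaments.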